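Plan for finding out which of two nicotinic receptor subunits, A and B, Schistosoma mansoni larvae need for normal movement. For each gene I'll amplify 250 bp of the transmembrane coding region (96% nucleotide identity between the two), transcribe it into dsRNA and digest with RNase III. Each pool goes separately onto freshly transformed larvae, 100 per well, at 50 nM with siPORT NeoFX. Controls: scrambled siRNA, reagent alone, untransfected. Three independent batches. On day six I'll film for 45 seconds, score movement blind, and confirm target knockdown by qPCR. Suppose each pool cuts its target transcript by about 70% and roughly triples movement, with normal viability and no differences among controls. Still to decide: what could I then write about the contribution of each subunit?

Let's line up the two 250 bp fragments. At 96% identity they differ at only about ten positions. RNase III cuts each into short duplexes, and if those differences are scattered, the chance that a 21-nucleotide piece matches the other gene perfectly is 0.96 to the power of 21, or roughly 40%. Most of the remainder carry just one mismatch, which often still permits silencing.

Is that enough to matter? We would need the pools to discriminate strongly between A and B, yet a large share of each is effectively the same reagent. At 50 nM, we should expect substantial knockdown of both transcripts with either pool. Similar movement phenotypes are just what that would produce, even if only one subunit mattered.

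Our controls can't separate these possibilities. Scrambled siRNA, reagent alone and normal viability argue against delivery effects and general toxicity, but say nothing about a related transcript. Measuring a 70% fall in the intended target doesn't tell us that the other was spared. We also need to be sure that the qPCR primers distinguish the genes and lie outside the dsRNA region.

So we could write that dsRNA pools against the shared A/B sequence roughly triple larval movement, consistent with one or both subunits normally restraining motor activity. We could not write that each is required, that they contribute equally or that they form one receptor. A alone, B alone and redundant action of the two all fit.

To separate them, we should first measure both transcripts in the existing samples with gene-specific primers, expecting both to be down. Then we should target divergent sequence, such as the untranslated regions or the large intracellular loop if it differs enough, using two non-overlapping reagents per gene and avoiding shared stretches of about 19 nucleotides. We can assign a role once movement changes with one transcript reduced and the other intact.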